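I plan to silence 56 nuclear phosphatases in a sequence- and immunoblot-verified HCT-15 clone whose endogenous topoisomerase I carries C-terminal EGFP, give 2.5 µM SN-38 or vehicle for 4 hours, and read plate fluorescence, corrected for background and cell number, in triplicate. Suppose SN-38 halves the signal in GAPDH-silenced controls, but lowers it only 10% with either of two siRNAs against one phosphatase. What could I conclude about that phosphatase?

The detail I notice is that the EGFP sits on the endogenous protein, so you're following topoisomerase I expressed from its own promoter. Could the tag still distort its response? It would matter if it kept the enzyme off DNA, prevented SN-38 from trapping it, or blocked its destruction. But your controls lose half their signal in four hours, which fits the familiar proteasomal removal of trapped topoisomerase I. The same fusion is also in every well, so it offers no ready explanation for why one knockdown cuts that loss from 50% to 10%. I'd trust the reporter.

Two siRNAs agreeing makes an off-target effect unlikely, and you've accounted for cell number and compared with vehicle. So you could conclude that this phosphatase is needed for efficient SN-38-induced loss of topoisomerase I in these cells, most likely by promoting its degradation, with knockdown preventing about four-fifths of the response. It could act on the enzyme itself or further upstream, and it's a good hit to take into that mechanistic work.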